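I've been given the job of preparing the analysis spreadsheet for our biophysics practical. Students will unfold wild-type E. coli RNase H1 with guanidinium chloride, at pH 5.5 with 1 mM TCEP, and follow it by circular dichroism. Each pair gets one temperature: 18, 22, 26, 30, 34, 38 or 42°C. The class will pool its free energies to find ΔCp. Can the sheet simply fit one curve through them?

The trouble I know of with this protein comes below 15°C. There the wild type's apparent ΔG forms a C63-dependent plateau, and including it depresses the fitted ΔCp. Our coldest assignment is 18°C, so none of the class's measurements can fall in that region. The standard analysis is right.

Each pair will fit a two-state transition and extrapolate linearly to ΔG in the absence of denaturant. The sheet will convert temperatures to kelvin and use least squares on

ΔG(T) = ΔHm(1 − T/Tm) + ΔCp[T − Tm − T ln(T/Tm)],

adjusting the melting temperature Tm, the enthalpy at that temperature ΔHm, and ΔCp. I'll put a residual plot underneath.

Students may notice that ΔG changes little between the lowest temperatures. Any stability curve is nearly level around its maximum, so with patternless residuals that gives them no grounds for dropping a point. Those values help locate the peak. I'll set the sheet to fit all seven temperatures and return a single ΔCp with its standard error.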